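Anyone counting food bacteria by their gyrB gene would assume that sequences from another gene are junk. In fact, though, the primers also copy the related parE, which supplies most of the reads for many species. Remove those reads and these species dwindle in the results. What I take from this is that a cleanup rule biases a survey whenever it falls harder on some members than on others.

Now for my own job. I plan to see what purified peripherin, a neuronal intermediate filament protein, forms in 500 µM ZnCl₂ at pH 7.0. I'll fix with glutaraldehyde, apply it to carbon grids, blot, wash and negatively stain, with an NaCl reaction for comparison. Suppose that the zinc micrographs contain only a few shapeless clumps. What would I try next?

My protocol has a rule too, which is to keep whatever holds on to carbon. Washing corresponds to deleting reads, and a bulky assembly might be the species that suffers most. I could write off zinc while discarding its main product. The resemblance is only in the logic, and I have no raw file to go back to, so I'd need a fresh reaction with nothing removed.

The related protein vimentin gives me grounds to try. In zinc it forms bundles that a light microscope can show, yet its fixed grids look nearly empty, probably from poor adsorption or washing losses. Whether peripherin does so needs checking.

I'd put 5 µL of 10 µM protein on a slide, mix in 5 µL of 1 mM ZnCl₂, and leave it covered and wet for 15 minutes, also running 2.5 mM final zinc and a protein-free blank. I'd image unwashed by differential interference contrast, then by fluorescence with 20% labelled protein. Fluorescent fibres would mean that the grids had misled me. I'd keep electron microscopy for the NaCl filaments.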